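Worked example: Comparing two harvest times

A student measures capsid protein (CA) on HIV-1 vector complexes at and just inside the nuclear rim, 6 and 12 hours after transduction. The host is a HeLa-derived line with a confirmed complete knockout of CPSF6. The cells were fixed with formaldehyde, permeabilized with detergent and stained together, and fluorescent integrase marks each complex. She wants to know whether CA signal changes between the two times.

Nuclear CA is underestimated when bound CPSF6 obstructs antibodies. Ordinary HeLa-derived cells then need PF74 or methanol, and SupT1 or primary CD4+ T cells need both. This HeLa-derived line has no CPSF6 to form that coating, so the routine stain is suitable.

The student should segment integrase spots in three dimensions, divide each spot's mean CA intensity by the average for identically stained virions on glass, and compare the times across independent experiments. She can report any difference as a change in CA signal per spot, leaving capsid integrity to higher-resolution imaging.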